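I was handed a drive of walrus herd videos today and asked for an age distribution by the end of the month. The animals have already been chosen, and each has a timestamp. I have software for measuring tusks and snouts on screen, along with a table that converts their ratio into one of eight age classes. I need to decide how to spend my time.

Most of my effort belongs in choosing frames. If I pause at the first handsome profile, I may miss a slight lean that foreshortens the tusk, and my ages will drift downward. I will watch each head move, compare many frames, and measure where the tusk lies squarest to the camera. Roughly one fine assignment in three might depend on this, though the evidence is slim, so I will log first and best scores for a subset. For clips offering just one view, I will use the steadier groups of 0–2, 3–5 and 6+ years and flag probable underaging.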